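An immunologist would naturally assume that an antibody dose too low to get antigen-coated beads engulfed will also fail on live malaria parasites. In fact, the parasites are taken up at much lower doses, possibly owing to their closely packed coat, or to different handling. A component lifted from its native surface can make an interaction seem feebler than it is.

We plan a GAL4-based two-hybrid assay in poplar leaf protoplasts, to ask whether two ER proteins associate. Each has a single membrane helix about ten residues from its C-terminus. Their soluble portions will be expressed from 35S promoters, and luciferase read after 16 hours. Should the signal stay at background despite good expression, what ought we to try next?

The soluble portions, like the antigen on beads, are displayed away from their usual surface, and so go without whatever contacts or orientation it affords. Here the anchors may form a binding site or bring the proteins together. Background readings could thus conceal a real association.

Retitrating, which serves for the antibody, would not replace a missing segment. In yeast GAL4 assays, tail-anchored ER proteins can pair selectively with anchors attached, and deletion can eliminate the signal. Protoplasts may or may not follow suit. To find out, make both proteins full length, with N-terminal fusions, and treat these as the principal test in both orientations. Keep the anchorless versions for comparison, and add an unrelated tail-anchored ER protein. If truncation is at fault and anchored fusions can reach the reporter, the intact pair should rise above both.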